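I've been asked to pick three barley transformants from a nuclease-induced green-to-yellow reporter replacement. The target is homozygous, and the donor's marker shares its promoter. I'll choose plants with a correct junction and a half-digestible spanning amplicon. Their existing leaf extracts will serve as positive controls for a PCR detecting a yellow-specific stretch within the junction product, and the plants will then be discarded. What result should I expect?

I'm choosing by band pattern, and different DNA arrangements can share a pattern. This donor can recombine with itself and integrate elsewhere, imitating a targeted junction, while leaf changes may never reach seed. If I wanted heritable replacement, that would mislead me, and I'd favour fully resistant plants, even with oversized junctions, as probably having had stronger cutting.

But the confusion matters only when the answer depends on location or inheritance. My controls just need the yellow sequence in the tube. A targeted copy, a randomly integrated copy and a copy confined to one leaf all supply it, and the junction product already includes that stretch.

I expect all three extracts to be positive. I'll pick the half-cut, correct-junction plants as planned and use their DNA in the usual control reactions.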